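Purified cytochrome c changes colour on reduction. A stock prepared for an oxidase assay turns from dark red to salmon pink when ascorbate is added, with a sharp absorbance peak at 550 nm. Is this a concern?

No, that is exactly what should happen. Ascorbate reduces the haem iron from the ferric to the ferrous state, giving the salmon pink colour and sharp 550 nm peak, with a smaller one near 520 nm. This reduced form is the substrate your oxidase assay needs.

The main thing to do before using it is remove excess ascorbate, which would re-reduce the cytochrome c as the enzyme oxidises it and make the activity look low. Pass the stock through a Sephadex G-25 desalting column equilibrated in assay buffer and collect the pink band. The exception is an oxygen electrode assay with ascorbate and TMPD, where continuous re-reduction is intended.

To check the preparation, dilute a little and measure the ratio of absorbance at 550 nm to that at 565 nm. A value above about 6 is generally acceptable, and a few grains of dithionite added to that test sample should barely raise the 550 nm peak. Calculate the concentration using about 28 per mM per cm for the fully reduced protein. A narrow bandwidth, ideally 1 to 2 nm, matters because a wide slit flattens the peak.

For the assay, 25 to 50 µM reduced cytochrome c in potassium phosphate at pH 7.0 is a good starting point. Follow the initial fall at 550 nm and convert it to a rate using the reduced minus oxidised coefficient, about 19 to 21 per mM per cm. Include a no-enzyme blank and a cyanide or azide control to confirm specificity.

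Keep the working stock capped on ice and freeze the rest in single-use aliquots at −80 °C. It slowly reoxidises in air, so recheck the ratio after thawing.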